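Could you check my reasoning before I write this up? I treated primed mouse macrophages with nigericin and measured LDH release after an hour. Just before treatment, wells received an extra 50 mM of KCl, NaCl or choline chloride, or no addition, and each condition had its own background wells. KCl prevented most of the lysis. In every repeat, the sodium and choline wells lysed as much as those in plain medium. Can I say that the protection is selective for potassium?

Data like yours arise when external potassium shrinks the gradient driving its efflux, while added salt alone does little. A single dose misleads when the controls also protect, as they can against amoebae, because near-complete rescue hides differences in potency. Each salt then needs titrating. Your sodium and choline wells lysed normally, so nothing is masking the difference.

Subtract each background, normalize to plain medium with nigericin, and compare KCl with both controls across repeats, giving confidence intervals. You can report potassium-selective protection at 50 mM.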